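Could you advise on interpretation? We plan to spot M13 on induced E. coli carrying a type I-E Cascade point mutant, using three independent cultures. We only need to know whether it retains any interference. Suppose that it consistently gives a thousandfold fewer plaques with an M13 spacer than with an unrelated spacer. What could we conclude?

You are judging an altered system by a test suited to the intact one, and such tests can miss whatever falls below their threshold. The membrane-linking complex CORVET, for example, looks idle on vesicles formulated for a less demanding relative. Plaque assays can similarly conceal weak interference that transformation reveals, probably because reinfection overwhelms it.

But that error turns real activity into a negative result. It cannot manufacture spacer-dependent protection. Even if plaques understate what your mutant can do, it would have cleared the hurdle.

You could conclude that it retains interference. Run the spots as planned, and report its efficiency of plaquing relative to the unrelated-spacer control.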